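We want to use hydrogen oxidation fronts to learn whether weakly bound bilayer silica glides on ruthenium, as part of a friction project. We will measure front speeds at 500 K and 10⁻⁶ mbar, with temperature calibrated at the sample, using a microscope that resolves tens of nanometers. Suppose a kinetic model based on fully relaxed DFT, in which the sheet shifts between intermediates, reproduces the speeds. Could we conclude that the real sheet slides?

A temperature error is the first thing many would suspect in a rate comparison, but your calibration at the sample covers that.

The weak link is that an unseen motion is being inferred from a model that allows it from the outset. An overall rate reflects mainly the steps that control it. If an assumption changes only the other steps, opposite assumptions can fit equally well, however different their barriers.

Your assumption is that the silica is free to slide. Preventing that can raise the OH + H barrier by around 0.7 eV, apparently because the transition state loses its place below a ring center, and it greatly accelerates water escape. Under your conditions, though, those water steps do not affect front speed, whereas hydrogen entry does. You would be claiming evidence of gliding from a measurement that cannot distinguish it from pinning. Computed hydrogen adsorption and desorption rates can also need adjusting by orders of magnitude, so a close match may be fortunate.

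Treat sliding and pinning as limiting cases, and calculate both. Return to the optimized starting structure and repeat the pathway with every film atom fixed in x and y but free in z, so the sheet can still lift. Include entry and escape through each layer in both series, and solve their kinetics independently. Vary each step's forward and reverse constants by the same factor to see what the speed responds to. If both models fit, as you should expect here, report their shared conclusions and leave the film's motion undetermined.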